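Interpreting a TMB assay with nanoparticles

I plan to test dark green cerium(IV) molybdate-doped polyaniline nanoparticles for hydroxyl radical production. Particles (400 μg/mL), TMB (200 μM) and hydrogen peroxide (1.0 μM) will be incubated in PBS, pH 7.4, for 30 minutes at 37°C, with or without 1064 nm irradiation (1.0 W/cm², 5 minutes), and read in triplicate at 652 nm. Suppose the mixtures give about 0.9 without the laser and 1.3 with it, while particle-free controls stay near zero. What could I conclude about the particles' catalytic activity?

The peroxide cannot account for this much colour. With an extinction coefficient near 39,000 M⁻¹ cm⁻¹ for blue oxidised TMB, 1.0 μM peroxide gives at most roughly 0.04–0.08 over 1 cm. Even the laser increment of 0.4 far exceeds that.

Dark green particles at 400 μg/mL will themselves absorb at 652 nm, and cerium(IV) or dissolved oxygen could oxidise TMB, more quickly with laser heating. Particle-free controls exclude none of this. Run particles without TMB and particles with TMB but no peroxide, each with and without irradiation, then test for radicals by spin trapping.

These readings establish neither hydroxyl radical production nor catalysis, because most of the signal must have another source.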